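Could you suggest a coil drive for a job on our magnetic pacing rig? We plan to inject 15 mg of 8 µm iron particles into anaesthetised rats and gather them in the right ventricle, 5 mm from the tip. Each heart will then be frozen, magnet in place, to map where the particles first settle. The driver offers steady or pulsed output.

One of your options keeps loose objects under continuous force. That matters when they have to deliver blows, since something held against a surface gets no run-up. It is probably why pacing needs the field fully off for most of each cycle, and why a holding current keeps the iron but loses nearly all capture.

Your experiment, however, ends once the particles have settled. They never have to trigger a beat, and holding them still is just what your map requires.

Use ordinary steady current throughout the injection and for 30–60 seconds afterward. Aim for about 0.2 T and 42 T/m at 5 mm, using whatever current gives those values with your coil. Then freeze the heart with the field still applied, and cut cryosections without washing them.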